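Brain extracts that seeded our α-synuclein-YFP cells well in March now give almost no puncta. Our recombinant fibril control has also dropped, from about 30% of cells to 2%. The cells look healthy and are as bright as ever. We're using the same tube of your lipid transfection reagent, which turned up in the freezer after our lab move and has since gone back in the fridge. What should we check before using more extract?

Check the transfection reagent first, as freezing is the likeliest cause. Cationic lipid reagents of this kind are generally meant to stay at 2 to 8 °C. Freezing can disrupt the lipid particles, and returning the tube to the fridge doesn't restore them. Poor delivery would explain why fibrils and extracts dropped together while the cells stayed healthy and bright.

You can test this without any extract. On one plate, run your usual fibril dose in triplicate with the old tube and with a new or borrowed one that has never been frozen. Include lipid-only wells and fibrils without lipid, keep your March conditions, and read at the usual time. For an earlier hint, transfect a red fluorescent protein plasmid with each tube and look the next day.

If fresh reagent brings you back to around 30%, discard the old tube. If it doesn't, check these in order:

- The seeds may have suffered in the move. Fibrils can lose activity through thawing, cold storage or clumping, so try an untouched aliquot from −80 °C or a proven batch from another lab. Sonicate just before use, and check that the sonicator and settings match March's.
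- The cells may have become less responsive, which brightness won't reveal. Thaw an early-passage vial, test for mycoplasma and treat at about 60 to 70% confluence.
- The routine may have changed. Confirm that complexes are made in serum-free medium for the usual time, and view saved March images with your current analysis settings to make sure puncta are still being counted.

Once the fibril control recovers, test one extract that worked well in March before committing the rest. If that alone stays weak, suspect thawing during the move and prepare more from frozen tissue. A new reagent lot can differ in potency, so try half, the same and 1.5 times your usual volume on fibrils, and rerun any samples you need to compare on the same lot.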